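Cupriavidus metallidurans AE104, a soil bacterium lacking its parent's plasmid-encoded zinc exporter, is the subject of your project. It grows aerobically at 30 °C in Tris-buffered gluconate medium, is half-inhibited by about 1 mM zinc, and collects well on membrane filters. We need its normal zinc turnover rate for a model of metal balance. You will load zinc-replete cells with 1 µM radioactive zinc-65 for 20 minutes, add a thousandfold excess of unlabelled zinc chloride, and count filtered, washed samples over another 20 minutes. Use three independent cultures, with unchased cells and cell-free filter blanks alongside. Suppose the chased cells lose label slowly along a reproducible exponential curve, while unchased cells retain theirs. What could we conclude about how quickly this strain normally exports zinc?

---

Label disappearing from the filters has most plausibly gone into the medium. Growth would not explain it if you count equal culture volumes, because daughter cells are still collected. The blanks account for zinc sticking to membranes, and displacement from cell surfaces should mostly give a quick initial drop. Retention by unchased cells argues against spontaneous leakage, although they can keep importing label, so their steady counts do not mean export has stopped.

The difficulty is what enters the cells during the chase. A thousandfold excess over 1 µM is 1 mM, the concentration that half-inhibits this strain. Zinc will flow in and enlarge the internal pool. Although AE104 lacks the plasmid exporter, it retains chromosomal ones, including the zinc-inducible ATPase ZntA. Existing pumps can speed up immediately, and more can be made within your twenty minutes. Incoming zinc can also displace label from proteins, making it available for export.

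You might hope that slow loss at least sets an upper limit on the normal rate, but the bias can run the other way. The fraction of label lost per minute is roughly the export flux divided by the exchangeable pool. If that pool grows tenfold while nearly saturated pumps only double their output, label leaves five times more slowly even though zinc export has risen. A reproducible exponential cannot distinguish these possibilities, and the unchased cells never experience the overload.

You could therefore conclude only that recently acquired zinc leaves slowly during a 1 mM zinc shock. I am confident that using this as normal turnover risks misleading your model, in either direction. Instead, grow and load the cells at the same total zinc concentration, then filter and resuspend them in ample warm, unlabelled medium at that concentration, so only the isotope changes. Measure cellular zinc alongside to confirm that it stays steady. That decay would estimate normal turnover of the pool your pulse labels.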